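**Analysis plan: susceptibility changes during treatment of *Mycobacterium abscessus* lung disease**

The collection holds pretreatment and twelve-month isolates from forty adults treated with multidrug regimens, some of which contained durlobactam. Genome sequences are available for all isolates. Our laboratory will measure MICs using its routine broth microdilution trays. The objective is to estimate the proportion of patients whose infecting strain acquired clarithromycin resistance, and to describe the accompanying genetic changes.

**Choice of assay.** Serial broth MICs can miss acquired resistance in *M. abscessus* when the drug tested is durlobactam. In laboratory strains, PonA1 loss produces a large rise on agar with little or none in broth, so a durlobactam endpoint would require agar dilution. Our endpoint concerns clarithromycin, a ribosomal inhibitor whose resistance mechanisms are detected by the standard broth method. We will therefore use broth as planned.

**Steps.**

1. Both isolates from each patient will be subcultured, checked for purity and tested in the same run, with the reader unaware of collection order.
2. Twofold clarithromycin dilutions in cation-adjusted Mueller-Hinton broth will be inoculated at about 500,000 CFU/mL and incubated at 30 °C. Each run will include growth controls and a quality control strain, and will be repeated if either fails.
3. Trays will be read at three to five days. Unless already resistant, isolates will be incubated through day 14 to detect inducible resistance due to *erm*(41).
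4. MICs of 2 mg/L or less will be classed as susceptible, 4 mg/L as intermediate, and 8 mg/L or more as resistant.
5. Acquisition will mean a change from susceptible at baseline to resistant at follow-up, confirmed from fresh cultures. Changes from inducible to constitutive resistance will be listed separately.
6. Genomes will be compared to distinguish evolution of the original strain from replacement by another. We will inspect *rrl* and *erm*(41) in every pair.
7. The proportion will be the number of confirmed acquisitions divided by the number of related pairs that were susceptible at baseline, with an exact 95% confidence interval.

**Interpretation.** A pair whose MICs are equal or one dilution apart will be reported as showing no meaningful MIC change for clarithromycin, without confirmation on agar. We will draw no conclusions about other drugs from these measurements.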